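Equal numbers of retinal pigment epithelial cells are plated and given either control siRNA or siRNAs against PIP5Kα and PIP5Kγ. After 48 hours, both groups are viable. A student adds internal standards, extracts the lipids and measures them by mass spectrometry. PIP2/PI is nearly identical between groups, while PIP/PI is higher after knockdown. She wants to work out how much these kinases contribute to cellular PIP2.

1. Begin with the signal. A lipid's peak area is proportional to N × a × r, where N is cell number, a is amount per cell and r is recovery.

2. A fixed amount of internal standard experiences the same recovery. Dividing by its signal removes r, leaving a quantity proportional to N × a.

3. Dividing corrected PIP2 by corrected PI cancels N. This removes variation in input, which explains the ratio's precision.

4. Comparing knockdown with control therefore gives R = F(PIP2)/F(PI), where R is the ratio's fold change and F is fold change per cell. Thus F(PIP2) = R × F(PI).

5. R measures abundance only when F(PI) is close to 1. Yet silencing both kinases can lower PI in living cells. Suppose F(PI) were 0.75. Then R = 1 would mean a quarter of the PIP2 was gone, and constant PIP would appear a third higher. Replication cannot remove this imitation of compensation.

6. The size and generality of the PI decrease are unknown, so she must estimate it. Returning to step 2, she compares corrected PI within each experiment, using counts or protein to assess N. She retains the ratio only if the confidence interval excludes a shift that would change her interpretation.

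7. Otherwise, she divides each corrected lipid by independently measured input, which brings in that measurement's error.

8. With control coefficient of variation CV and n replicates per group, a fractional difference has a standard error near CV × √(2/n). For 80% power at two-sided 5% significance, the difference d must span 2.8 standard errors. Rearranging gives n ≈ 16 × (CV/d)². A CV of 0.30 and d of 0.25 demand about 23 replicates. If her data cannot resolve the change, it is undetermined.

9. The practical escape is to give PI less time to move. She titrates a pan-PIP5K inhibitor in cells for about 30 minutes, repeats step 6 and uses the ratio wherever PI holds. A second compound strengthens the inference, although related compounds can share off-target effects.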